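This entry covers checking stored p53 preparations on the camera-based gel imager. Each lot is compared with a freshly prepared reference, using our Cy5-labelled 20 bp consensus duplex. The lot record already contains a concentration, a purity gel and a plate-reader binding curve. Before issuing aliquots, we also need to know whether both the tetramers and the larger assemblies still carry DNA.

1. Incubate 2 µg of each lot with 200 ng probe in 50 µl for 15 minutes at 25°C. The probe is essential because oligomers can form without binding DNA.
2. Treat with fresh 0.025% glutaraldehyde for 20 minutes. Although this reagent has little reactivity towards duplex DNA, the fixed protein can hold its probe even in SDS.
3. Add SDS loading buffer and keep the tubes off the heat block, since retention after heating is not assured.
4. Separate on a 4–12% MOPS gel at 4°C and 150 V for about 3.5 hours. This resolves assemblies that the plate reader averages together.
5. Photograph Cy5 first, then stain for protein and overlay. Fluorescence at about 260 kDa identifies loaded tetramers, and fluorescent rungs above it identify loaded multiples.
6. Compare dye relative to stain with the reference, band by band. Record this as relative loading only, because the retained fraction is unknown.
7. On first use, include unfixed and probe-only lanes, because the evidence comes from infrared labels. Neither should show a fluorescent ladder.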